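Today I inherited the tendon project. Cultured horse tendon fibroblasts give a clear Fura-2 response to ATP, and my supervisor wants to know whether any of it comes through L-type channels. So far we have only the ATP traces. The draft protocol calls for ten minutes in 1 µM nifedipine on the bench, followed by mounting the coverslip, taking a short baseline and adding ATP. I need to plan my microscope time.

Those ten unrecorded minutes bother me. Nifedipine alone can raise Ca²⁺ in some non-excitable cells, and a lifted baseline or depleted stores would make ATP look blocked. The evidence in fibroblasts is thin, so I must check ours.

First I need to know whether there are channels to block. I will apply 50 mM KCl, replacing equimolar NaCl, and then ATP. If the cells answer only ATP, an L-type contribution is unlikely, and I will move to Ca²⁺ removal and add-back.

Otherwise, I will image fresh coverslips for two drug-free minutes and throughout ten minutes of light-shielded nifedipine, taking brief ratio pairs every 5–10 seconds. Vehicle gets identical runs. For each cell I will subtract the pre-drug mean from the background-corrected 340/380 ratio.

Any rise beyond vehicle and noise, even a transient, sends me to an unrelated blocker, also tested alone. If the trace stays flat, I will add ATP with the drug present and compare coverslips with same-day vehicle runs. I will claim involvement only if a silent blocker reduces both the KCl and ATP responses.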